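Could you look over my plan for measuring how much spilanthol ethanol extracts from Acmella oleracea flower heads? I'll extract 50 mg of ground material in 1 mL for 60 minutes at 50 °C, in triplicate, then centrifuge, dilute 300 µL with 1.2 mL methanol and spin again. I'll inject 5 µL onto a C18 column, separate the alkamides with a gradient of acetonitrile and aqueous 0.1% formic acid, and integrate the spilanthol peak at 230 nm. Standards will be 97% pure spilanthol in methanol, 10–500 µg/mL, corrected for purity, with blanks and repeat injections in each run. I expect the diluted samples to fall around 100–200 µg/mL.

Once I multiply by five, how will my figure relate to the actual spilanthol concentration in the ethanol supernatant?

On the face of it, 300 µL into 1.5 mL total is a fivefold dilution, and your samples sit comfortably within a purity-corrected curve, so multiplying by five should recover the supernatant concentration.

Could the other plant compounds make spilanthol read differently from the pure standard? With electrospray detection I'd think about ion suppression, but absorbances simply add. Something would have to elute with spilanthol and absorb appreciably at 230 nm to inflate the peak. Spilanthol is by far the dominant alkamide in these flower heads, its diene absorbs strongly there, and your gradient separates it from its minor relatives. Whatever remains underneath should be small beside a 100–200 µg/mL peak. The samples are also 80% methanol and you inject only 5 µL, so their peak shapes should match the standards.

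So the straightforward reading holds. Your figure should match the actual concentration in the ethanol supernatant to within ordinary pipetting and integration error, roughly a few percent, which means about 0.5–1.0 mg/mL for the readings you expect.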